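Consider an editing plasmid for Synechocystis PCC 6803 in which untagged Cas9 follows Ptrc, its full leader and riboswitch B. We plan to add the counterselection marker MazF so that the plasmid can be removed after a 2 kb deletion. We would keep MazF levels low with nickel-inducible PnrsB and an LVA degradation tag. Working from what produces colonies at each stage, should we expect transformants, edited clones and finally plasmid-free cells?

Transformant counts reflect survival before induction, whereas edited colonies also require enough Cas9 activity afterwards. Hence a degradation tag on Cas9 can allow good transformation yet fail on harder edits.

Here the tag is on MazF, so Cas9 is not weakened. Keeping MazF low preserves transformation and editing. The remaining requirement is counterselection on demand, which nickel still delivers.

It follows that the plan is right. After confirming the deletion by PCR, plate on 10 μM nickel without the selecting antibiotic. Expect roughly a quarter to three quarters of colonies to be cured, and keep those that PCR shows are plasmid-free.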